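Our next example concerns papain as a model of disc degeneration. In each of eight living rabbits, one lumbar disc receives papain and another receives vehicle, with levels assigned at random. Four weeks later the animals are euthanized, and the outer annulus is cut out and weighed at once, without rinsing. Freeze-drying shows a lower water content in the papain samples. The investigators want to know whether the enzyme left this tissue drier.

Recall when such a gap can mislead. In culture medium, the control outer annulus can swell above its fresh water content, making unchanged treated tissue look dry. Laboratories differ in seeing this, so whenever you culture discs, check against day 0 discs from the same animals.

These discs, however, stayed inside the rabbits until sampling and never met a bath. Go ahead and calculate papain minus vehicle for each rabbit, then report the mean and its confidence interval. An interval wholly below zero supports a drying effect of papain.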